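Anyone grinding dried root would assume that the mill's top speed gives the finest powder. In a liquid-nitrogen mill with a magnetically driven impactor, a middle speed can do better, possibly because at high rates the field reverses before the blow lands. Grinding for longer doesn't make up the difference. In general, output can fall once an input passes its optimum, and you only find out by trying a gentler setting.

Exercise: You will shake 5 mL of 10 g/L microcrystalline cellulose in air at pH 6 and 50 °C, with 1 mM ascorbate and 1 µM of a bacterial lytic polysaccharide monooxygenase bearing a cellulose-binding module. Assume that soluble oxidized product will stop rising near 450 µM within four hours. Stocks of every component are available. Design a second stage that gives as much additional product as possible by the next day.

Solution: With every stock to hand, it is tempting to turn everything up, which risks landing on the far side of an optimum. Read ascorbate for milling speed, and oxidized product for fineness. A full refill could cost product, probably because surplus ascorbate generates peroxide that attacks the enzyme. The match is imperfect, since a mill can be turned down but ascorbate can't easily be taken back. You must therefore compare separate portions.

Each cleavage takes about one ascorbate, so a product-to-ascorbate ratio of 0.45 leaves room for unspent reductant. In this particular system, enough can remain after four hours for fresh enzyme alone to restart the reaction. Verify the plateau at two and four hours, then prepare five portions with enzyme, ascorbate, enzyme plus ascorbate, cellulose plus ascorbate, or nothing, each at its original dose. After 20 hours, filter, digest the soluble products with endoglucanase, and quantify oxidized dimers and trimers, correcting for dilution. Adopt 1 µM copper-loaded enzyme alone as the second stage unless another addition gives a larger gain.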